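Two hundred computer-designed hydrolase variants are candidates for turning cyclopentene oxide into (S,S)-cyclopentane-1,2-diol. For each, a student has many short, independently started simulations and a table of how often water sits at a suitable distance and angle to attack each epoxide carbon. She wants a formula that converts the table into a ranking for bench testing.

Each enantiomer forms at a rate equal to the probability of reaching its near-attack conformation multiplied by the rate of reaction from there. The frame counts, N(S,S) and N(R,R), estimate the relative probabilities. The product ratio is therefore N(S,S)/N(R,R) multiplied by the ratio of the two onward rate constants.

Can that last factor be taken as one? The assumption is unsafe when bulky or conjugating groups sit on the reacting carbons, since late clashes and orbital alignment can favor one transition state. Such substrates call for quantum chemical calculations of both routes. Cyclopentene oxide, however, is a small aliphatic molecule with only methylene groups beside its epoxide carbons. Treating the onward rates as similar is reasonable for screening.

The counts then give the enantiomeric excess directly:

ee ≈ [N(S,S) − N(R,R)]/[N(S,S) + N(R,R)].

She should apply identical geometric cutoffs to both carbons, pool the runs for each variant, and estimate uncertainty by resampling whole runs. She can then rank by predicted ee, set aside variants that hardly ever reach a reactive pose, and take the leaders to the bench.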